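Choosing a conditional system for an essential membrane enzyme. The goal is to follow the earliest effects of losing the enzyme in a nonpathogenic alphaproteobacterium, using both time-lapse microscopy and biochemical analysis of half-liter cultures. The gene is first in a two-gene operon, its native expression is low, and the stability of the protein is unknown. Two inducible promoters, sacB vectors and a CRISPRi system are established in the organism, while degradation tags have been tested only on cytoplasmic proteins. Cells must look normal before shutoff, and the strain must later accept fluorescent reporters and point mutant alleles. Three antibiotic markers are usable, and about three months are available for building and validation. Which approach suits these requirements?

I would build a promoter depletion strain, with one inducible copy at a neutral chromosomal site and an unmarked, in-frame deletion of the native gene. This preserves downstream expression, scales cheaply to half a liter, and leaves two markers for reporters and mutant alleles.

1. In weeks 1 to 3, integrate the gene under each promoter in parallel. Leakiness is the main risk with a weakly expressed gene, so include versions with a weaker ribosome binding site.

2. In weeks 4 to 6, delete the native copy by sacB exchange with inducer present. Keep the first and last 15 or so codons, checking that the downstream ribosome binding site survives.

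3. In weeks 7 to 9, find the lowest inducer concentration that gives normal growth and shape, since excess enzyme delays depletion. Confirm inducer dependence with spot dilutions, check downstream expression, and sequence two independent isolates.

4. In weeks 10 to 12, wash exponential cells two or three times in warm medium and split them with and without inducer. Sample every half generation for imaging and membrane immunoblots, using an antibody or a small tag shown to be functional. Repeat at full scale, then time your experiments from the fall in protein.

The main unknown is turnover. A stable protein needs over three doublings to fall tenfold, so the onset may be gradual. Keep cultures exponential by dilution, and start each run from frozen stock to limit suppressors.

I would also make two or three CRISPRi guides in the first month for an early look at the phenotype. CRISPRi becomes the better choice if both promoters leak or washing disturbs your measurements, but you would need to supply the downstream gene separately and make mutant alleles resistant to the guide. A degron is worth trying only if depletion proves too slow and the tagged terminus faces the cytoplasm.

Express later point mutants from the native or second inducible promoter, so they stay on as the wild type enzyme disappears.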